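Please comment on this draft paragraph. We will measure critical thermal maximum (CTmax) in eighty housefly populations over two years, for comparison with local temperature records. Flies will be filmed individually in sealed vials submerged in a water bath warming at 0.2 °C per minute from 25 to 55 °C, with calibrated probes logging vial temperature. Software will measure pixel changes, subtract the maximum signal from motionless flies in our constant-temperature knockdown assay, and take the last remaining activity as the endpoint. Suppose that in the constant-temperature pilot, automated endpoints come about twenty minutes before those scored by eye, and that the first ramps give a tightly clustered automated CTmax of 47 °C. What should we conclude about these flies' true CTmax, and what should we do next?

Twenty minutes at 0.2 °C per minute is 4 °C, which tempts me to put the true CTmax at 51 °C. The software probably misses feeble final twitches that an observer counts. But heat injury accelerates steeply with temperature, so twenty minutes of twitching in the pilot could shrink to very little on a ramp. I cannot transfer that offset.

Can I at least call 47 °C a lower bound? Only if everything that exceeds the noise threshold is a living fly moving. That threshold comes from a bath at constant temperature, and the bath is also part of the camera's optical path. As water warms it releases dissolved gas, so bubbles grow on the vials and detach. Continuous heating can add shimmer, and moisture inside sealed vials can shift. All of these change pixels, and a settled bath may show little of them. Since the endpoint is the last activity, one bubble after the fly has collapsed is enough to move it. The error could therefore run early in the pilot and late on the ramp.

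Thermal lag would also inflate the value, but the probes log vial temperature, so I drop that. Suffocation seems unlikely too, because an ordinary vial holds ample oxygen for one fly over two and a half hours.

Does the tight clustering reassure me? Real thermal limits often cluster, but so would an artefact that affects every vial in a shared bath at the same stage of heating. From general knowledge, 47 °C is high but conceivable for houseflies, so plausibility settles nothing. If the bath sets the endpoint, eighty populations could look alike and falsely suggest no relationship with climate.

I am confident that adding 4 °C is unjustified, while overestimation is a real but unproven risk. True CTmax remains undetermined and may well be below 47 °C. Before starting the survey, I would run dead flies through the full ramp alongside live ones, use their signal to set a threshold at each temperature, and accept the automated endpoints only once they agree with blind visual scoring of those same videos.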